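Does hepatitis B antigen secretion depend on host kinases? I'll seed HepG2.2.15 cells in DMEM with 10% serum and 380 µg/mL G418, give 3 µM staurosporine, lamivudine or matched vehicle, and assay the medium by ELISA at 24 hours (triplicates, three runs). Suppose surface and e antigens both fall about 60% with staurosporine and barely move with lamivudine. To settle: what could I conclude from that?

Antigen in the medium at 24 hours reflects the number of functioning cells, how much antigen each makes, and how efficiently each exports it. Attributing a fall to secretion requires the first two to remain roughly steady.

Staurosporine at 3 µM makes that unlikely. It inhibits a wide range of kinases and is routinely used at around 1 µM to induce apoptosis within hours. HepG2-derived cells can be slower to die than some lines, but substantial rounding, detachment, caspase activation and loss of protein synthesis are expected within a day, and 10% serum will not reliably protect them. Growth arrest alone would be too small an effect, since cells doubling every two days or so would lose only about 15–20% of their cumulative output. Cell injury is large enough, because cultures that stopped producing after about ten hours would show the entire 60% fall. The equal drop in surface and e antigens also fits a general loss of function.

Lamivudine does not resolve this. It blocks reverse transcription, whereas both antigens are translated from RNA made largely from integrated viral DNA in this line. Little change at 24 hours is therefore expected, and it says nothing about whether the staurosporine-treated cells were healthy.

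The result would show only that 3 µM staurosporine reduces antigen accumulation, most likely through cytotoxicity. It would neither establish nor exclude a specific kinase requirement for secretion. Testing that calls for a titration from low nanomolar concentrations, with shorter collections into fresh medium and parallel measurements of viable cell number, caspase activity, intracellular antigen and secreted albumin. Reduced release from healthy cells with preserved or increased intracellular antigen would support an export defect, and unchanged albumin would suggest that it is selective for the virus. Selective inhibitors or knockdown could then identify the kinase.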